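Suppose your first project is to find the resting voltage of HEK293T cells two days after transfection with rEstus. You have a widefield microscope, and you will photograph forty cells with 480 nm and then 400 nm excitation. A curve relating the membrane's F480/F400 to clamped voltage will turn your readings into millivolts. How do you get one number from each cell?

Most of you would circle the cell in the 480 nm picture, where it looks clean, and average everything inside. But open the 400 nm picture. You will see bright spots within the cell that barely showed a moment ago, if they showed at all. Your circle puts them in the denominator, so the ratio goes down. Depolarization also sends it down, and the curve cannot tell the two apart. On paper, a tenth more F400 turns −50 mV into roughly −40 mV, although nobody has pinned down the error in real cells.

So choose your pixels with both pictures open. Follow the edge of the cell, leaving out any stretch where a spot intrudes or the membrane is poorly labeled. Use exactly those pixels at both wavelengths, and compute R = (F480 − background480)/(F400 − background400). Take care over the background, since the 400 nm signal is weak.

Measure the voltage-clamped cells for your curve by that same rule, and then read each resting cell's voltage from its edge ratio.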